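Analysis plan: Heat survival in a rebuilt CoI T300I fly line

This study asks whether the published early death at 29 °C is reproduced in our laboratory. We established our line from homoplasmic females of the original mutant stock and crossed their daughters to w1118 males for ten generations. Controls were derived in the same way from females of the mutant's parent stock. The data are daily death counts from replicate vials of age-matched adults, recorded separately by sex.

A hasty reading would treat these as T300I flies with w1118 mitochondria and wrongly predict normal survival. That concern applies when the mutation is made afresh in a maternal lineage with proline at CoIII residue 109, which suppresses the lethality seen with leucine. In this study, w1118 contributed only fathers. The original mutant's entire mtDNA, including leucine 109, came down through the mothers, so no donor comparison is needed and the standard analysis applies.

We will count time from transfer to 29 °C and censor flies that escape or remain alive when observation ends. For each sex, we will plot Kaplan–Meier curves and report median survival where it is reached. We will also calculate the proportion dead by day five in each vial and compare genotypes with vials as the replicates, giving the difference and its 95% confidence interval.

Death of essentially all mutants within five days, with controls surviving, will count as reproducing the phenotype. We will attribute that difference to T300I in its original mitochondrial background.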